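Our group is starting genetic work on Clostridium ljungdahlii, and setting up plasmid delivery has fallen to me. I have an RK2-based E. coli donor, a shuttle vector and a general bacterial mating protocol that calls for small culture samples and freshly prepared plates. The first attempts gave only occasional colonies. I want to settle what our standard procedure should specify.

The procedure must specify dryness, because wetter matings yield less, probably through poorer cell contact. I will require plates aged for two weeks and made anaerobic, as a quick airing removes little water. Transfer events are scarce, so each mating gets roughly 40 mL of each parent, reduced to about 100 µL altogether. After spreading, the plates stay unbagged at 37 °C for 12–20 hours without oxygen, and the mixture must dry out. This advice rests on one strain, so I will check it by splitting a mixture between old and new plates.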